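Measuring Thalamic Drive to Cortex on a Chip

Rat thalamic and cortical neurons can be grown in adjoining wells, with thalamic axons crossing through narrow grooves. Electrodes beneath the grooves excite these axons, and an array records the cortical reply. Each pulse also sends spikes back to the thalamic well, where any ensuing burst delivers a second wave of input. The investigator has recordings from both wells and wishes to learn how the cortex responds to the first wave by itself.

The source network must be quieted without making its axons inexcitable. The appropriate drugs are therefore synaptic blockers: CPP for NMDA receptors and CNQX for AMPA/kainate receptors, initially at 50 µM each in the thalamic well.

Tetrodotoxin is a poor substitute, since any that enters the grooves blocks the sodium channels on which stimulation depends. Most evoked responses can be lost even with an opposing flow, while spontaneous cortical activity gives no warning.

After recording a baseline train, the investigator adds the antagonists and sets the cortical fluid about 2 mm higher. The first 20 minutes are discarded, the train is repeated, and spikes are counted in both wells 10–300 ms after each pulse. A sham exchange controls for handling. Thalamic bursts should cease while the cortical reply survives, and a dwindling reply suggests antagonist leakage.

Support for this procedure is limited to hippocampal cultures in one device. Thalamic neurons can burst intrinsically, which synaptic blockade does not prevent, so their electrodes must be examined before the input is considered isolated.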